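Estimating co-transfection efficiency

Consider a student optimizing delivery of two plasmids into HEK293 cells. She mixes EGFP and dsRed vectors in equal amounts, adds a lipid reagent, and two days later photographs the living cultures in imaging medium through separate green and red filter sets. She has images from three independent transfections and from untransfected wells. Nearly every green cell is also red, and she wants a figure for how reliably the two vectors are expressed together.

The interpretation of two-color overlap depends on how the colors were produced. In immunostained samples, some rabbit anti-RFP antibodies attach to EGFP and make singly labeled cells look double-positive. These cells, however, were photographed alive, and the light comes from the reporters themselves. With no antibody present, an ordinary count answers the question.

The student should outline individual cells, subtract local background, and set each channel's threshold above the autofluorescence of the untransfected wells. Exposures should match across wells, with the routine care over saturation and filter separation that any two-color image requires. She should exclude dead cells and clumps that cannot be resolved.

She then divides the number of cells above both thresholds by the number above the green threshold. Repeating the calculation with red cells as the denominator describes the reverse relationship. Each transfection contributes one value to the reported mean and spread.

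The high overlap can be read as real co-expression. Lipid complexes carry many plasmid copies, so a cell that takes up one vector usually receives the other.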